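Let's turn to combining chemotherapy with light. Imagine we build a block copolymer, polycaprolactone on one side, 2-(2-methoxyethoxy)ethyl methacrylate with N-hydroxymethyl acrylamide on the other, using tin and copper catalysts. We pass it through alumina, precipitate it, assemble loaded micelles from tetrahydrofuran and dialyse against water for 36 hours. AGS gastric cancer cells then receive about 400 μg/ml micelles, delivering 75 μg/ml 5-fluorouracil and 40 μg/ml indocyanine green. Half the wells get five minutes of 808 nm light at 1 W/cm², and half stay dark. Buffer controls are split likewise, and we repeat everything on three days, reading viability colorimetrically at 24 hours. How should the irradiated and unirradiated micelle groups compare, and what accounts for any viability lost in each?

I first wonder whether the carrier could kill cells, since buffer controls wouldn't reveal that. If purification left roughly 100 ppm of copper, 400 μg/ml micelles would supply about 0.6 μM, well below the tens of micromolar or more usually needed for toxicity. Similar tin residues would also be submicromolar. Precipitation and 36 hours of dialysis should remove monomer and tetrahydrofuran, and these neutral polymer blocks are generally well tolerated. Empty micelles would confirm it, but I expect little carrier toxicity.

Dialysis also removes small, water-soluble 5-fluorouracil readily, so the stated dose needs to be measured in the finished micelles. If it came from the feed ratio, the true dose and dark killing could be far lower. Taking 75 μg/ml as delivered, I get about 580 μM, so even 10% release gives an active concentration. However, this drug acts through nucleotide synthesis and RNA damage, and 24 hours is only about one cell cycle. I would expect partial growth inhibition and some death.

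Heat works much faster. The dye is about 50 μM, enough to absorb most of the light across a few millimetres. Assuming 100 μl in a 96-well plate, roughly 0.3 W enters liquid with a heat capacity of 0.4 J per degree, giving about 0.7°C per second before losses. Even with cooling and bleaching, damaging temperatures of 45 to 50°C or more are plausible within five minutes, while buffer alone absorbs very little.

I therefore expect clearly lower viability in the irradiated micelle wells, a moderate loss in the dark ones, and little change in either buffer group. The dark loss should mainly reflect 5-fluorouracil released at 37°C. The extra loss under light should mainly reflect photothermal injury, with possible contributions from faster drug release and singlet oxygen. Separating those contributions, or claiming synergy, would require dye-only and drug-only micelles.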